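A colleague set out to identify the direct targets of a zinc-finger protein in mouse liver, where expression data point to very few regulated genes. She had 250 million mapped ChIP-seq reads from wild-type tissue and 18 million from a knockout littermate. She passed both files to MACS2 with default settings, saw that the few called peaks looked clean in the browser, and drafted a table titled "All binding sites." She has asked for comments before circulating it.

The listed peaks may be real, but the table could be missing about half the sites. Her ChIP is about fourteen times deeper than her control, and with a sparse factor, MACS2's scaling can lose peaks that a smaller random sample reveals.

Before deduplication, she should draw five subsets of 25 million reads with `samtools view -b -s 1.1`, using seeds 1 to 5 before the decimal point. Each should be called against the knockout at q = 0.05. The effect is not widely tested, so she should compare these calls with her original list and replace it if it is shorter.

To test completeness, she should rerun the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, taking fragment length L from cross-correlation. Peaks that consistently pass an irreproducible discovery rate of 0.01 across all pairs should match the default subset calls. If they differ, she should try other depths.

Weak sites spotted by eye belong in a separate table, and the final list needs confirmation in independent animals.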